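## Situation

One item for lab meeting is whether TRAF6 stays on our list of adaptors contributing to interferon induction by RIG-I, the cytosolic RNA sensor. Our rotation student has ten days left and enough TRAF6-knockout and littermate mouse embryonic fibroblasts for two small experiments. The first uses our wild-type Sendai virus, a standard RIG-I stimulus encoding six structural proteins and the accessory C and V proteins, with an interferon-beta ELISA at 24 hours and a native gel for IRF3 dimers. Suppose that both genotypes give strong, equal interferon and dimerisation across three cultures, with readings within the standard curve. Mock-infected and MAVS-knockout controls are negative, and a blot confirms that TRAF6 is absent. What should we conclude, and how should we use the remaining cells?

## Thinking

It's tempting to cross TRAF6 off, so let's see what could make that wrong. Residual protein won't explain the result, given the blot. The MAVS knockout argues against another sensing route supplying the interferon, and the ELISA isn't clipping, because the readings sit within the curve. I believe these cells can respond fully to this virus without TRAF6.

But your list is about contribution, and a knockout only reveals a contribution that was operating in the control cells. Was it? This virus brings C and V, which I know as interferon antagonists from Sendai biology. They interfere with induction, and C also blocks interferon receptor signalling, which normally drives amplification through IRF7. If TRAF6 works through a branch that the virus already suppresses, both genotypes would effectively lack that branch and would look alike.

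Does the strong response dispose of that worry? It rules out a complete blockade, but a surviving route could still make plenty of interferon. Equal IRF3 dimers don't settle it either. MAVS can reach IRF3 through other TRAFs, while TRAF6 might matter more for NF-kappaB or IRF7. A powerful stimulus and 24 hours of accumulation could also let a slower response catch up. I can't tell you that masking has happened, but it is a credible risk.

Repeating the infection would preserve that ambiguity. A virus lacking the antagonists would be informative, but obtaining one in ten days is doubtful, and it would also change replication and the RNA being sensed. Transfecting a short 5′-triphosphate double-stranded RNA stimulates RIG-I without any viral proteins and is easy to titrate.

So I'd keep TRAF6 on the list, marked as dispensable for these readouts with wild-type Sendai. Have the student spend the remaining cells on that RNA, across a short dose range reaching well below the maximal response, and sample the same wells for interferon-beta at about eight and 24 hours. Include a labelled tracer so that unequal delivery cannot pass for a signalling defect. A deficit would support a contribution that the infection concealed, while matching curves would make me comfortable dropping TRAF6 as a necessary adaptor in these fibroblasts.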